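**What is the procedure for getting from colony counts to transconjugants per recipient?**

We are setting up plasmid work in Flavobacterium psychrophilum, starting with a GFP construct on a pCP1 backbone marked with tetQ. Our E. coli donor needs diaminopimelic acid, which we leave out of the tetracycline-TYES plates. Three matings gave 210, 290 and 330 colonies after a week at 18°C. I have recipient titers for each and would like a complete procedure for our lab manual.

Switch the selection to gentamicin before you calculate anything. Tetracycline-TYES can produce several hundred recipient colonies by day 6 or 7 with no plasmid transfer at all, so background could account for all three counts. Agreement between replicates does not exclude it, and withholding diaminopimelic acid only stops the donor.

1. Rebuild the vector with aac(6′)-aph(2″) replacing just the tetQ coding sequence, so that the original expression signals drive it.
2. Set up two matings, one with the construct and one with the same donor carrying no plasmid. Keep cell numbers, plate batch and incubation time identical.
3. Titer the viable recipients, and spread a recorded fraction of each mixture on TYES containing 10 µg/mL gentamicin, still without diaminopimelic acid. Incubate at 18°C.
4. Count both sets daily. Transconjugants should emerge within 3–5 days. Pick them while the control has no growth. If the sets look alike, repair the selection before tuning the mating.
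5. Restreak random picks on selective agar with the parent for comparison, then verify them by plasmid extraction. Avoid relying on PCR straight from the first plate, where donor DNA lingers.
6. Report transconjugants per recipient as (colonies × fraction confirmed) / (fraction plated × total viable recipients).

Screening the plates you already have is reasonable, but it may turn up nothing. With no positives among n random colonies, the 95% upper limit on the true fraction is about 3/n.

If you are tied to tetQ, titrate tetracycline against the no-plasmid mating at your real plating density for the full incubation. It is fine to keep when that control stays blank and your picks contain the construct.

Support for this advice is limited to one strain and medium, and the cause of the background is unknown. Expect cleaner selection from gentamicin, without assuming that the plasmid transfers any better.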